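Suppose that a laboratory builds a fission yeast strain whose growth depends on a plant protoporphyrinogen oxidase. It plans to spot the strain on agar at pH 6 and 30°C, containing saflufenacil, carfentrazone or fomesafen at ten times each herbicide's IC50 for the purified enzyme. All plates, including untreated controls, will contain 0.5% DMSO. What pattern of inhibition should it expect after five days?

DMSO may slow growth, but it is equal throughout and will not be mistaken for herbicide action.

More consequential is the use of one medium for chemically distinct inhibitors. Each agent has its own favourable range, and can appear inert outside it. An enzyme that digests bacterial walls, for example, can seem dead in one buffer yet kill in a slightly more alkaline one, for reasons still unknown.

Here the agar takes the buffer's place, and the likely result is little inhibition, which could be misread as a resistant enzyme. In baker's yeast, effective doses can be hundreds of times the IC50, and acidity strengthens saflufenacil while weakening carfentrazone. For fission yeast, these are grounds for suspicion until tested.

The laboratory should therefore establish a pH and dose for each herbicide. After confirming that the host grows without herbicide at pH 3 and pH 6, it should titrate each compound at both in twofold steps, using the wild-type enzyme. The baker's yeast values give starting points: 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6. It should keep whichever conditions nearly abolish growth. If none does, as can happen with fomesafen in baker's yeast, growth says nothing about resistance, and that compound needs an enzyme or whole-plant assay.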